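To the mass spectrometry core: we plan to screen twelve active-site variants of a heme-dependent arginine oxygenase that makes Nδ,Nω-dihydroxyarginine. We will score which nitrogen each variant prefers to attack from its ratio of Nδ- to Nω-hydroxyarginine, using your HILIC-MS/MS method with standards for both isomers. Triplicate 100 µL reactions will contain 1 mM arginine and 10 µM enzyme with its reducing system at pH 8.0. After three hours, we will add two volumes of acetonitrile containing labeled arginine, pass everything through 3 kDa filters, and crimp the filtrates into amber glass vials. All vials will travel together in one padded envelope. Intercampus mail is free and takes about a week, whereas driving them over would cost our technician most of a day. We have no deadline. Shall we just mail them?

The score is a ratio of two isomers, so what matters is anything that removes one faster than the other. The first opportunity comes in the reaction itself, since both are potential intermediates on the way to dihydroxyarginine. After three hours, a scarce isomer could be one that is made slowly or one that is consumed quickly. That ambiguity applies however the vials travel.

Next, acetonitrile and the filter should stop and remove the enzyme, so continued enzymatic turnover in the mail is not a concern. Two small, similar isomers should pass the membrane about equally. But the filter also passes buffer, small reductants, trace iron and potentially some heme, about 0.6 kDa, released by denaturation. The filtrate is therefore not necessarily inert. It comes from a mildly alkaline mixture, sits under air, and may contain what is needed to generate peroxide.

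In the envelope, crimps deal with evaporation, amber glass with light and padding with breakage. None prevents oxidation during a week at ambient temperature. Hydroxyguanidines are susceptible to oxidation and are less stable in base, and Nω-hydroxyarginine can become citrulline or the corresponding cyanamide. The Nδ isomer carries its hydroxyl on a nitrogen with no hydrogen, so there is no reason to assume that it decays at the same rate.

Would traveling together cancel this out? Even identical conditions would leave a shared bias that could reverse an apparent preference, and variants may leave different amounts of reductant and free iron. At the instrument, labeled arginine cannot correct for the loss because it lacks the reactive hydroxyl, and fresh standards only quantify what arrives. I cannot say that the ratios would drift, but tight triplicates would not reveal it if they did, and proving stability would probably cost more than the drive.

I am fairly confident that mailing is the wrong economy. Freeze the filtrates promptly and drive them over on dry ice for an agreed analysis slot. Include an early quench of each reaction, say at ten minutes, to check whether the second hydroxylation is distorting the three-hour ratios.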